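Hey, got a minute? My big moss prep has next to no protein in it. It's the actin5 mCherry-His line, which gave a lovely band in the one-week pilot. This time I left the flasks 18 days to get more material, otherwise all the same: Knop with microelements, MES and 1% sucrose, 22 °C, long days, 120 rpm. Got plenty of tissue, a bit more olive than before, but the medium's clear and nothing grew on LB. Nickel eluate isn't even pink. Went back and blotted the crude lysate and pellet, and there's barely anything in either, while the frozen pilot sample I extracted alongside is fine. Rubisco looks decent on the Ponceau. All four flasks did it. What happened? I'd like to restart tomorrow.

Most likely it's the sucrose combined with the longer run. In 1% sugar, an actin5-driven product can look fine at one week and be nearly gone by 18 days, so your pilot would have missed it. The mechanism isn't known. Sugar also induces pigmented caulonema, which fits the olive colour, but neither caulonema nor age alone means low yield. Your controls largely clear the extraction and column.

The runner-up is spent medium, with starvation increasing protein turnover. Silencing is much less likely, unless the shared starter had already lost expression.

Check any leftover tissue and your starter for mCherry today. Dim tissue with a bright starter points towards culture conditions, and a nitrate strip on the old medium will check for exhaustion. Use a bandpass filter and a wild-type control, since chlorophyll also glows red.

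Tomorrow, rinse a green, fluorescent starter and blend it at the pilot density into fresh medium without sucrose. Sugar-free flasks can keep gaining product into the third week. Keep one sucrose flask alongside and compare at days 7 and 18 to confirm the cause. If you need protein next week, also repeat the pilot exactly and harvest at day 7, using more flasks for more material. To bulk up longer, reblend into fresh sugar-free medium weekly, and try 5 mM ammonium tartrate in one flask if growth is slow. Check fluorescence from day 4 and before committing to the column. If the starter is dark too, go back to your stock plate or frozen line.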